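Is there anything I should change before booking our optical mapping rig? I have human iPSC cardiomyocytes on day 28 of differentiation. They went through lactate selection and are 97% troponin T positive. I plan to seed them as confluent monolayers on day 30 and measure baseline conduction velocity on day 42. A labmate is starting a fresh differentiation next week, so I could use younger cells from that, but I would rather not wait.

Use the cells you have, and keep your dates.

Age at seeding is a concern for unpurified differentiations, in which about half the cells are non-myocytes. When dissociated beyond roughly day 20, those cultures can reassemble into badly connected clusters, so they are best replated on days 12-18 and aged in the recording dish. Yours have been selected to 97% cardiomyocytes. Purified preparations are routinely plated at this age and often make good conducting sheets, so that restriction gives you no reason to start again.

Seed at your usual confluent density on day 30. Your twelve days of recovery cover the week or so that conduction needs to return.

On day 42, run the ordinary quality checks. Pace at 60 and 100 bpm, and confirm that each stimulus produces one continuous wave. Then build an activation map and calculate velocity as distance along the propagation direction divided by the difference in activation time, avoiding the area next to the electrode. Report the pacing rate and temperature alongside the result.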